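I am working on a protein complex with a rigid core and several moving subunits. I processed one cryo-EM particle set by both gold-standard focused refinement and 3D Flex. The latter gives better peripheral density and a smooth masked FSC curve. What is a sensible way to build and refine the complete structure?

Let the unmasked half-map FSC guide you, since tight masking can hide correlated background introduced by a common deformation model. Calculate it for both reconstructions through to Nyquist.

Excess high-frequency correlation in the flexible reconstruction alone suggests overfitting. In that event, filter it well short of the affected resolutions, no finer than the moving subunits' local resolution, and fit only those subunits there. Refine the complete structure, with reference restraints, against the focused map. Without that excess, use the flexible map to its local resolution. How often this happens is unknown, so check every reconstruction.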